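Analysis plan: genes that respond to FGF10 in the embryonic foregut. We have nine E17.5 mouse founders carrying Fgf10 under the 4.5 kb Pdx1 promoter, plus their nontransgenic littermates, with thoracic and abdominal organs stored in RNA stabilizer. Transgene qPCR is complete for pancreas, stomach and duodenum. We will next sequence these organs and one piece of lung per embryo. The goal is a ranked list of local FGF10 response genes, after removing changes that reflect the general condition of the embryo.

The usual filter discards changes also seen in an organ outside the promoter's domain, but using lung could discard real FGF10 targets. Early lung weakly expresses Pdx1, and FGF10 apparently preserves those cells, making transient expression last. Expect lung malformation in roughly half of founders, sometimes in just one lobe, although that estimate rests on little evidence. We will therefore treat lung as an expected expression site, run transgene-specific RT-PCR on every lobe separately, and compare each organ or lobe with its counterpart in nontransgenic littermates.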